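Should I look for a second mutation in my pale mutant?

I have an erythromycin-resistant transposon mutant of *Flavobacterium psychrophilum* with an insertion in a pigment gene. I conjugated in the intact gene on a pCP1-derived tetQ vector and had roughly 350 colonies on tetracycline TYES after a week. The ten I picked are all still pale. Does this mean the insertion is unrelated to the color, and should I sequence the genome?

Failed complementation usually sends people looking for another mutation, but that reasoning assumes the tested clones contain the plasmid. Yours may not. Tetracycline TYES can let hundreds of ordinary recipients form colonies by days 6–7, even when the donor carries no vector. You may simply have picked your original mutant ten times.

Restreak the clones beside that mutant and extract plasmid. Avoid PCR from the original plate, where donor DNA lingers.

If the plasmid is missing, swap the tetQ coding sequence for aac(6′)-aph(2″), retaining its expression signals. This marker is usable in erythromycin-resistant mutants. Set up matched matings with donors carrying the complementing construct, the empty vector and no plasmid, and plate on TYES with 10 µg/mL gentamicin. Look daily and pick at about days 3–4, while the no-plasmid plates are bare. Those plates matter because experience with this selection across strains is limited.

Then compare color in clones with confirmed plasmids. If the intact gene still fails to restore it, investigate expression, polar effects or a second mutation.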